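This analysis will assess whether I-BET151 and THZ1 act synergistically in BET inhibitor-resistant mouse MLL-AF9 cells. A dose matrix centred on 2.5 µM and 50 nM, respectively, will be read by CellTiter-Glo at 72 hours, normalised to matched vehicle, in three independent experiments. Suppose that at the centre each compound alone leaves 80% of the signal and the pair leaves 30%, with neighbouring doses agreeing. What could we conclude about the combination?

Synergy is judged against an expectation for drugs that do not interact. Under Bliss independence, two compounds that each leave 80% of the signal should together leave 0.8 × 0.8, or 64%. The observed 30% corresponds to 70% inhibition against an expected 36%, an excess of 34 percentage points. Agreement at neighbouring doses makes an isolated aberrant point implausible.

One concern is that the compounds have other targets. I-BET151 inhibits BRD2 and BRD3 as well as BRD4, and THZ1 can inhibit CDK12 and CDK13 as well as CDK7. This limits any claim about mechanism, but the question is whether the two compounds act synergistically, and that holds whichever proteins mediate the effect.

A second is that steep dose responses can exceed the Bliss expectation through simple dose addition. For that to explain the result, doubling either drug alone would have to take the signal from 80% to about 30%, requiring a Hill slope of roughly three. That is steep, particularly for a BET inhibitor in resistant cells, and the single-agent edges of the matrix allow a Loewe analysis to check it without further experiments.

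Finally, CellTiter-Glo measures ATP, which depends on cell size and metabolism as well as number. For this to account for the whole excess, the pair would have to halve ATP per cell beyond the single-agent effects while causing no extra loss of growth over three days. Some shrinkage is plausible, but that explanation is unlikely.

The results would support the conclusion that I-BET151 and THZ1 are strongly synergistic by the Bliss criterion in suppressing the viable-cell signal of these resistant cells at 72 hours, around 2.5 µM and 50 nM. Distinguishing death from arrest, or attributing the interaction specifically to BRD4 and CDK7, would be separate questions.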